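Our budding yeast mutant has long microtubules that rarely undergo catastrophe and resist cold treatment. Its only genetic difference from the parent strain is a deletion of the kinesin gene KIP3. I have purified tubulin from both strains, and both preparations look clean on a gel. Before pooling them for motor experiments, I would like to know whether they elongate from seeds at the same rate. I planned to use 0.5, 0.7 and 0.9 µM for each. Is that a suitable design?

Run the two preparations side by side, each pure, at the matched concentrations you proposed.

Cellular behavior like yours would call for more planning if it came from a substitution in tubulin itself. Such tubulin can assemble in solution at ordinary concentrations and give measurable seeded growth only where wild type is too dilute to grow. You would then search downward with the pure mutant and compare slopes. Failing that, you would test a 1:1 blend at matched totals whose wild-type half could not support growth.

Your strain's only change is a missing kinesin. Both tubes contain wild-type tubulin, purified away from the regulators that act on it in cells, so the standard comparison applies.

1. Clarify both stocks with a cold spin, and then measure their concentrations by the same method. An error here would look like a difference in kinetics.
2. Prepare each at 0.5, 0.7 and 0.9 µM in identical buffer with GTP. Use one batch of seeds and hold the temperature constant.
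3. Confirm that the parental preparation grows across this range. Yeast tubulin usually grows little below 0.5 µM, so shift both series together if your buffer requires it.
4. Record movies and obtain growth rates from the length gained over time during uninterrupted growth.
5. Repeat with fresh mixtures on separate days, alternating which preparation you image first.
6. Fit mean rate against concentration as v = kC − b. Compare the slopes, which reflect apparent on-rates, and the rates at each concentration. Give little weight to the extrapolated intercepts.

Decide beforehand how large a difference your motor experiments can tolerate, and pool the stocks if the difference and its uncertainty fall within that margin. If they disagree, check concentration, handling and purity first.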